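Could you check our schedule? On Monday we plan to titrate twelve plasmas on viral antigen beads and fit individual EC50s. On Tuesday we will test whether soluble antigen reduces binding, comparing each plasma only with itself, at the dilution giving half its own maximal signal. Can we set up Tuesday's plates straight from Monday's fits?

You are summarising curves by their midpoints, which leaves out how tall they are. That misleads when heights differ and the midpoint is used to rank samples. In bead serology, plateaus can lie orders of magnitude apart, so EC50 can flatter a weak plasma and track antibody level much worse than curve area or a single-dilution signal.

Your plateaus may well differ too. However, you need only the dilution halfway up each plasma's own curve, and that is what EC50 means, whatever the height. No donor is being ranked against another.

Keep the schedule. Fit each curve on Monday, dilute each plasma to its EC50 on Tuesday, and compare its wells with and without competitor.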